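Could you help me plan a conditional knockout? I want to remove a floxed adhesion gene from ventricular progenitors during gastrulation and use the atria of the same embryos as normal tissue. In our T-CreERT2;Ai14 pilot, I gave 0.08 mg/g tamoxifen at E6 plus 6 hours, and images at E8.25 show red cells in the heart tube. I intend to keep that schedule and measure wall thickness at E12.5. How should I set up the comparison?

Your atria would probably be more thoroughly mutant than your ventricles. Their progenitors pass through the streak a few hours later, when T drives more CreERT2 and your dose is still active. For the reporter, expect around a third of the ventricle to recombine, against most of the atria. Normal ventricular walls could then wrongly suggest that the gene is dispensable.

Settle the targeting before breeding mutants.

First, let the pilot schedule run to E12.5. The early tube cannot show whether future atria are spared. For every chamber, calculate the labelled share of its myocardial area.

Second, check the driver. Process streak-stage and bud-stage embryos in one oestrogen receptor stain, and measure nuclear brightness with fixed microscope settings. The evidence that higher Cre causes the bias is correlative, but a rise should warn you.

Third, bracket drug activity. Nuclear Cre and PCR for recombination give the onset, and a dose preceding T expression gives a minimum duration. Moving your experimental dose to E5 would leave few cells recombined, and neither that nor a smaller dose has been shown to protect later mesoderm.

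Fourth, confirm the order of the cohorts. Restrict mating to two hours, check morphology in parallel litters, and delay dosing stepwise. Comparing chambers within hearts, you should see ventricles lose label first, at around E7 plus 7 hours. That schedule also offers a complementary deletion mainly in atria and outflow tract.

Finally, and most importantly, change drivers for the ventricular deletion. Foxa2-CreERT2 induced at E6 plus 21 hours spares atria because their progenitors lack it. Coverage will be only about a tenth, with some hearts unlabelled, so examine mutant cell behaviour in place of overall wall thickness. Outflow tract, endoderm and axial mesoderm will also recombine. Use identically dosed Cre-positive controls without the floxed gene, and verify deletion directly, since Ai14 may recombine more readily than your allele.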